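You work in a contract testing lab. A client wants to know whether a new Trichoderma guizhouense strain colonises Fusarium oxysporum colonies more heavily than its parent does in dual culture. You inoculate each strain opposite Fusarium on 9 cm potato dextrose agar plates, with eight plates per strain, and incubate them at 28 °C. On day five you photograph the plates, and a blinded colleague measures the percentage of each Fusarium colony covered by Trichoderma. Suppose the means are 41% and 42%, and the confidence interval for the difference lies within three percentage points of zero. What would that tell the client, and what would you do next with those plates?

Trichoderma first grows across bare agar to reach the Fusarium. A faster strain would arrive earlier and gain time for overgrowth, but both strains share the medium, temperature and plate format, and any such advantage is part of their performance. At about 41% coverage, neither has run out of colony to cover, so a ceiling does not explain the agreement.

After contact, the hyphae can advance across the colony, thicken over ground already occupied, or grow down among the Fusarium hyphae. Only the first reliably increases the covered area. A sparse web and a dense, penetrating mat can have the same outline, and the client's question about heavier colonisation includes that difference.

The photograph then reduces each patch to covered or uncovered. Blinding protects against scorer bias, and the narrow interval shows that eight plates were enough to exclude a substantial difference in area. Neither recovers the growth hidden within or beneath the visible layer. More plates or later photographs would measure the same limited quantity.

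The missing information remains in the cultures until they are discarded or grow further. Spore counts would confuse sporulation with colonisation, and plating would favour whichever strain fragments or sporulates more. Species-specific DNA measurement is a better proxy for amount, although it also includes spores. Sampling the entire Fusarium colony avoids choosing unrepresentative patches, and calibration should be shared between such closely related strains.

The client can be told with confidence that day-five coverage is equivalent within three percentage points, while the amount of colonisation remains unmeasured and could differ. On day five, excise each whole Fusarium colony with its underlying agar, excluding Trichoderma outside its margin, and freeze it. Measure both fungi by species-specific qPCR, and compare Trichoderma DNA per colony and relative to Fusarium DNA before reporting whether the new strain colonises more heavily.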